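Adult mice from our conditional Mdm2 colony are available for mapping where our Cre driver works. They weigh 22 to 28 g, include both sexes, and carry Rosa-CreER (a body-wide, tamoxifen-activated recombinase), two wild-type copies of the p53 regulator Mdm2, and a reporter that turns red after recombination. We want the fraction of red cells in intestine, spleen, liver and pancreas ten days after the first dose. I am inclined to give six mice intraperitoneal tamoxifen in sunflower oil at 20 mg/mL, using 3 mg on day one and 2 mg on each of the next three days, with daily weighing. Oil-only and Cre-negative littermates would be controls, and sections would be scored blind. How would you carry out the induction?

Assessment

Although these mice come from a conditional Mdm2 colony, both of their copies are wild type. Body-wide loss of Mdm2 would unleash p53 and could cause fatal intestinal and marrow injury before your endpoint, but Cre has no floxed Mdm2 to remove here. It will switch on the reporter and leave that regulation intact, so this danger does not apply.

As for tamoxifen itself, 3 mg in a mouse of 22 to 28 g is about 107 to 136 mg/kg, and each 2 mg dose is about 71 to 91 mg/kg. The total of 9 mg over four days is within ordinary adult induction practice, and the oil volumes are small. Tamoxifen and activated Cre can cause temporary weight loss and some stress in dividing tissues, but serious illness is unlikely on this short course, and daily weighing should pick up an animal that is struggling.

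Timing could matter in the intestine, where most of the epithelium is replaced every three to five days. However, Rosa-CreER also acts in crypt stem cells, and recombination is inherited, so their descendants stay red. Your harvest falls about a week after the last injection, allowing the reporter to accumulate in all four organs and giving you a measure of lasting labelling in the gut.

Red signal unrelated to induction is also covered. Oil-only mice carrying Cre reveal any leaky recombination, Cre-negative littermates reveal autofluorescence and reporter background, and blind scoring keeps expectations out of the counts. Six induced animals are reasonable for a descriptive map of this kind.

I would carry out the induction just as you propose, and I am confident it suits these animals. Using your 20 mg/mL solution in sunflower oil, give 150 microlitres intraperitoneally on day one and 100 microlitres on each of the next three days, with matching volumes for the oil controls. Weigh the mice daily, collect the four tissues ten days after the first dose, and score the sections blind.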